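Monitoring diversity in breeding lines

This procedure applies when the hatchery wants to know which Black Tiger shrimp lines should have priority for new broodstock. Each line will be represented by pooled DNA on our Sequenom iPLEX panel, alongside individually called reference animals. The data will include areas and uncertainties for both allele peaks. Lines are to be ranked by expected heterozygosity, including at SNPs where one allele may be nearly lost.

1. Include a control pool of individually genotyped shrimp, with some alleles at low frequency. Its known composition is needed because nearly lost alleles matter here.

2. Subtract the uncertainties in all samples: x = area_A − uncertainty_A and y = area_B − uncertainty_B. Compared with raw areas, this can give far more compact homozygote clusters and almost unchanged heterozygotes.

3. Filter out weak assays, for instance those with x + y below 3, and then raise remaining negatives to zero. Very little signal makes a proportion unstable, and negative values would push it off the scale.

4. Compute p = atan2(y, x)/(π/2) using radians. This places the B-allele signal on a scale from 0 to 1.

5. Record the mean and standard deviation of p for each SNP's AA, AB and BB references. Prefer markers with clear gaps between classes, because they give better pool estimates.

6. Obtain each pool's frequency, f, by linear interpolation through (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1). Hold f at 0 or 1 outside that range. This step is essential to the ranking, because homozygote means can stay around a quarter of the scale from the ends even after subtraction. Correcting only for heterozygote imbalance cannot remove those offsets, so a line that has lost an allele could look comfortably diverse.

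7. Repeat the proportions and calibration with unsubtracted areas, since subtraction might wipe out the small peak of a rare allele. Choose the subtracted version at SNPs where it improves cluster separation without increasing control pool error. Choose the raw version at the rest, and apply each choice to every line.

8. Calculate expected heterozygosity as 2f(1 − f) and average it over the same SNPs in all lines, so that marker choice does not distort the comparison. Give the lines with the lowest averages priority for new broodstock.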